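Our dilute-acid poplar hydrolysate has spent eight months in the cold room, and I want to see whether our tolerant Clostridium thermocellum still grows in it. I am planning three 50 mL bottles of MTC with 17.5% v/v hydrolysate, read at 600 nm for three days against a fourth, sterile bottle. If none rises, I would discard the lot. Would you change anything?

Yes, check the liquid before discarding anything. Your organism can lighten this medium to below the blank, concealing growth. That rests on negative readings and observed paling, not color measurements. Accept a strong rise as usual. For flat bottles, compare their supernatants with the blank's against water, promptly and without air exposure. For lighter supernatants or negative traces, try tracking whole-sample OD minus that sample's supernatant OD from inoculation, handling the sterile bottle identically. The correction is untested here and includes precipitate, so back it with pellet protein. Keep the lot if both rise.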